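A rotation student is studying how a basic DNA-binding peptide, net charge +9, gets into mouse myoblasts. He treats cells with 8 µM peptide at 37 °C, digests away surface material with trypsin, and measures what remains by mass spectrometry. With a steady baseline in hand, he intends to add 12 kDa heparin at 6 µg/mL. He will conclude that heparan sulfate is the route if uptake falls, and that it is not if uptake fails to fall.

Question 1. Is his decision rule sound at this dose?

Answer. No. The chain concentration is 6 µg/mL divided by 12 kDa, or 0.5 µM, so the peptide-to-chain ratio R is 16. The capacity of a chain, n, is best measured by calorimetry, but its 55 or so charges divided by 9 suggest about six. Peptide therefore outnumbers sites. Long chains may then clump it into particles that cells seem to endocytose efficiently, and uptake can climb severalfold even for a peptide that normally relies on heparan sulfate. Trypsin does not reach that extra peptide.

Question 2. Should he then predict an increase, and what should he run?

Answer. He should predict neither direction. Low doses can inhibit too, findings vary among labs, and some peptides may never cluster. He needs a dose series in his own medium that brackets R = n, which falls at 16 µg/mL. His competition control needs R at n/3 or below, meaning at least 48 µg/mL. A pilot at 0, 2, 6, 16, 48 and 120 µg/mL would locate any crossover, after which he can set replicate numbers.

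Question 3. Suppose low doses raise uptake and high doses suppress it. How should he explain the rise?

Answer. He should make three checks. He looks for particles by dynamic light scattering in peptide alone and in low-dose and high-dose mixtures, and gives cells the mixtures without spinning or filtering. He repeats the enhancing dose at 4 °C, where endocytosis is blocked and heparin should inhibit. The comparator is peptide alone at 4 °C, since cold by itself can cost about half the signal. Finally, he tries a heparin fragment about 20 sugars long, which should yield neither particles nor a boost.

If all three agree, aggregate endocytosis is the reasonable explanation, although it remains an inference. He cannot claim improved cytosolic delivery, because lysates include endosomes. His original question is best settled with heparinases or cells lacking heparan sulfate.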